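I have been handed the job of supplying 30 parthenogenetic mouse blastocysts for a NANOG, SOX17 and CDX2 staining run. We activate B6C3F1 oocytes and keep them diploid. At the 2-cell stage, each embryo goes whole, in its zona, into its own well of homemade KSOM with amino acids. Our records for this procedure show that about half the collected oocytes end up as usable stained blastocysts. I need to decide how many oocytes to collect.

My first question is whether our records apply to the embryos I will be growing. They could mislead me if I were separating the two blastomeres. Parthenote halves can largely fail in KSOM(aa) even when intact parthenotes and split fertilized embryos grow in it. For that job I would start with a single-step human IVF medium, such as SAGE 1-Step, and compare media on the halves before choosing a sample size.

These embryos stay whole, however. The problem arises when parthenogenesis and splitting are combined, and KSOM(aa) is adequate for getting blastocysts from intact parthenotes. Our records also describe the same strain, handling and medium, so I am not borrowing a rate from a different kind of embryo.

I will keep the usual medium and skip any comparison. Thirty blastocysts at an overall yield of one half requires 60 oocytes, and I will collect about 75 to allow for variation between batches. I will record activation, cleavage and blastocyst formation as usual, then fix and stain.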